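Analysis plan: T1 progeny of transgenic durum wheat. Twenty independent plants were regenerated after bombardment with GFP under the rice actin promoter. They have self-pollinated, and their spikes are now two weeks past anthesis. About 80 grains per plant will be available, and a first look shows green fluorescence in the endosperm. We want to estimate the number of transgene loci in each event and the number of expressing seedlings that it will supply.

Endosperm and embryo normally inherit the same inserts, but they do not always both express them, even from a constitutive promoter. The usual mismatch is bright endosperm with a dark embryo, so endosperm counts overstate expressing seedlings by roughly a tenth overall. Many events lose almost none, while a few lose all. A 3:1 endosperm ratio does not rule this out, so we will measure agreement in every event.

1. At 20–25 days after anthesis, we will score each endosperm, isolate its embryo into a numbered position, and score that embryo after a few days of germination. Grains with dark endosperm will be included.
2. Each grain will be classed as positive in both tissues (a), endosperm only (b), embryo only (c), or neither (d).
3. The main result for each event will be its predicted yield from N positive endosperms, N × a/(a+b). If n positive endosperms show no mismatch, the 95% upper limit on failure will be given as about 3/n, or 5% for 60 grains.
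4. Each tissue will be tested separately against 1:1, 3:1 and 15:1. We will sum (observed − expected)²/expected over the two classes and reject a ratio above 3.84. It is possible that none will fit, and matching ratios will not be taken as agreement within grains.
5. Ratios will be reported as counts of expressing loci. An event with several Southern bands can still segregate 3:1.
6. Final selection will rest on seedling fluorescence. PCR on dark seedlings will separate silent carriers from plants without the transgene, and expression will be checked again in the T2.

Until these counts exist, we will budget nine expressing seedlings per ten positive endosperms. That figure has a narrow basis and may differ in our cultivar. We will keep several independent events, because sowing more cannot rescue one whose embryos are all dark.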